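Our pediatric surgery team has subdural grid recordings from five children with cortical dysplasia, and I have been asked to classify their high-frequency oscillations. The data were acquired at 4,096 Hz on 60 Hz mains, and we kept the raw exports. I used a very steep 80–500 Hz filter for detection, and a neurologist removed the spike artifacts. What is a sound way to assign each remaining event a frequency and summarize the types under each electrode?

Your detections tell you when something happened, but its frequency may lie outside the detection band. A gamma burst lasting a few cycles has real energy above 80 Hz, which even your steep filter passes. Your neurologist would have had no reason to reject it as a spike. Allow for something like one event in five peaking below the band, with wide variation among children and detectors.

Start with the raw exports, and extract a one-second segment centered on each event. Your mains frequency sits where you need to look, so first subtract fitted line sinusoids. A broad notch would distort nearby gamma.

Next, calculate each segment's Stockwell transform, a sliding Fourier analysis with a Gaussian window whose standard deviation is 1/f seconds. Read off power at the time of the band-passed trace's largest Hilbert amplitude. Timing is that trace's only job.

Then seek the peak from 60 Hz up to 500 Hz. This wider search on raw data is the essential part of the plan. Glance above 500 Hz too, where a peak suggests a sharp artifact.

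Verify that each peak stands apart from slower rhythms. The minimum between 40 Hz and the peak should have less than 80% of the peak's power. The peak should also have more than 50% of the power of the nearest local maximum below that minimum. Both conditions must hold while the envelope is above half height. These values rest on thin evidence, so adjust them against reviewed examples on your own power scale.

Give each electrode separate rates for gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz), noting events with two peaks.

Last, draw a frequency histogram for each child. A wall at 60 Hz means both floors should come down, if residual hum allows. Time the raw cycles of borderline events.

Keep gamma in the surgical report. It may mark epileptic tissue too, and dropping it is not known to improve localization.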